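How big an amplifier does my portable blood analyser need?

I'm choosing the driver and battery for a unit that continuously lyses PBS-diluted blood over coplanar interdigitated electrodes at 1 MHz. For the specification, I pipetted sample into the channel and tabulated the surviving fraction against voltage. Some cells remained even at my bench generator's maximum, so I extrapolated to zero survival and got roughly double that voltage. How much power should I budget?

Best answer: Survival tables like yours arise when negative dielectrophoresis moves cells in still liquid onto the weak-field electrode centres. Your analyser will pump them across the strong-field edges, so that extrapolation could badly oversize it. Doubling voltage roughly quadruples power.

Remeasure under steady flow before buying. Step downward from maximum in short runs, staying well below 50 °C and waiting several transit times. Find the lowest voltage where cells enter but none exit or collect inside. Repeat across your operating speeds, then budget from the power drawn at the fastest speed's threshold, plus margin.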